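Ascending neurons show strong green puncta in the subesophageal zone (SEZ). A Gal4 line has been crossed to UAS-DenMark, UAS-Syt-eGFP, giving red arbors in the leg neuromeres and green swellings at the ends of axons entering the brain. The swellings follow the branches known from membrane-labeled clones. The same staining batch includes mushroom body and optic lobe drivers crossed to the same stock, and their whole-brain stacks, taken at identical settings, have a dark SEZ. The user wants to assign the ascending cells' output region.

The likely cause is a real axon terminal field. Neurons with dendrites in the ventral nerve cord can end in the SEZ, and this distribution of markers fits that arrangement.

The alternative would be aberrant SEZ staining from the reporter, which has been described only qualitatively. Suspect it when a similar green pattern recurs with unrelated drivers, or when the stock's background is unknown, and test it with reporter flies lacking Gal4. Here, two other crosses carry the same reporter and have a dark SEZ under identical conditions. Staining that arose regardless of the driver would have appeared in those brains too, so it does not explain these puncta.

Proceed with ordinary scoring.

1. Outline the DenMark arbors, and record which neuromeres they occupy.
2. Step through the SEZ in single optical sections, counting the puncta on the terminal branches.
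3. Summarize their number and position for each animal.
4. Show the nerve cord and the brain together in the figure.

State that the labeling indicates input in the leg neuromeres and output in the SEZ.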